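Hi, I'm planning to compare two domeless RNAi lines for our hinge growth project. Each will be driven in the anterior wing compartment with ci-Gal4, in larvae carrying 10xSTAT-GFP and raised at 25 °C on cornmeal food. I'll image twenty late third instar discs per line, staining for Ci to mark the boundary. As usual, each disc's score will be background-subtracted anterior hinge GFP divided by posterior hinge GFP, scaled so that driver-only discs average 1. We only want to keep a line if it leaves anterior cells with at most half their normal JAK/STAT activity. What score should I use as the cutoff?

We are tempted to write down 0.5, so let us see what that requires. The score equals anterior activity relative to normal, divided by posterior activity relative to normal. It gives the number we want only if GFP tracks signalling and the posterior stays unchanged.

GFP is stable, but ci-Gal4 acts from early development, so little signal should remain from before knockdown. Scaling to driver-only discs removes the normal difference between compartments, Ci staining locates the boundary, and twenty discs should give a reasonable mean. The RNAi itself should also remain anterior.

However, the two compartments share a secreted ligand. Domeless binds and internalizes Unpaired, so removing it from anterior cells removes a ligand sink. Unpaired that would have been consumed there can reach posterior cells, whose receptors are intact, and raise their GFP. Our denominator would then rise because of the knockdown. Suppose anterior activity falls to 0.6 of normal while posterior activity rises to 1.3. We would score 0.46 and keep a line that fails our requirement.

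Unpaired binds matrix and has a limited range, so this effect might be confined to the boundary. But we have no measurement showing that, and our score uses the posterior hinge without excluding that region. Driver-only scaling cannot correct it, because those discs retain their anterior sink. Nor can we simply choose a stricter cutoff, since the size of the effect is unknown and may differ between lines.

We therefore cannot justify a fixed cutoff on this ratio, and 0.5 risks passing an inadequate line. We should process driver-only and RNAi discs together, image them at identical, unsaturated settings, and compare background-subtracted anterior hinge GFP directly, defining the region by anatomy and Ci. We keep a line if its mean anterior signal is at most 0.5 of the driver-only anterior mean.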